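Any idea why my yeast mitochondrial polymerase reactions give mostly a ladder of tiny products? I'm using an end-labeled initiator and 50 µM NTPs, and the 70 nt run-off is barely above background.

My best bet is that 50 µM NTPs is too low for efficient promoter escape. When early additions are slow, Rpo41 and Mtf1 tend to release the RNA before it is long enough to be held stably. I'd work through these in order:

1. Raise the NTPs. Compare 50, 250, 500 and 1,000 µM each, with 10 mM magnesium, for 15 minutes at 25 to 30 °C. A rising ratio of run-off to short products confirms the cause. If all labeled products fade, ATP is probably outcompeting your initiator, so hold it lower or add more initiator.
2. Check the initiator. It should match your promoter beginning at +1. If it is a dinucleotide, try a trimer covering +1 to +3 at 10 to 100 µM.
3. Check the proteins and buffer. Titrate Mtf1 from one to three equivalents per Rpo41, and count the salt contributed by your stocks, substituting potassium glutamate if chloride is high.

Some ladder will remain even in a healthy reaction. End labeling gives a tiny abortive product the same signal as a 70 nt transcript, and abortive products normally outnumber full-length ones.

Include an unprimed reaction labeled with alpha-32P UTP on the same 20% gel. Strong run-off there clears the proteins and template and gives you a fallback assay, while weak run-off means you should try fresh preparations.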